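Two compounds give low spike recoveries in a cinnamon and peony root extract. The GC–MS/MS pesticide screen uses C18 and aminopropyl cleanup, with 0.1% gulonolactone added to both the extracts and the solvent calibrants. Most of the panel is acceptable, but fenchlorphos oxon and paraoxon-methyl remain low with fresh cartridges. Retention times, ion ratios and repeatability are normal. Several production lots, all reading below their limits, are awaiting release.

**Likely cause.** The loss may occur during measurement, where new cartridges cannot help. Although oxons are expected to read high in matrix, these two can read about half their true level against solvent standards. Gulonolactone combined with herbal matrix may itself be responsible, so adding it to every vial does not ensure equal responses.

**Immediate action.** Treat both compounds as not quantifiable. Estimate their levels by dividing each reading by your apparent recovery, or provisionally double it if you lack usable data. Hold and requantify lots reading above roughly half the limit.

**Diagnosis and repair.**

1. Confirm that the cleanup works in matrix. Aminopropyl eluted with ethyl acetate is a sensible choice after C18. PSA can lose over half of these oxons, and bare silica can retain polar metabolites.
2. Make solvent standards (A), extracts spiked after cleanup (B) and samples spiked before extraction (C) at matching concentrations on both sides of the limit. Run each in triplicate, with and without gulonolactone.
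3. Subtract unspiked responses. Calculate the matrix effect as B/A − 1, preparation recovery as C/B and apparent recovery as C/A.
4. If C/B is low, change the preparation. If B/A is low only with gulonolactone, use a separate protectant-free injection for these compounds. Matrix-matched calibration and standard addition are alternatives.
5. Accept the final conditions only when apparent recovery is 70–120% and RSD is 20% or less. Verify them with an independent spike at the limit.
6. Revalidate every analyte if the protectant changes. Profenofos, cyhalothrin, deltamethrin and δ-HCH can benefit from it, so removing it everywhere may create new failures.

**Cautions.** The mechanism is unproven, and the factor of two comes from a single matrix and laboratory. Check your own recovery and linearity, particularly near or below 0.02 mg/kg. Never extend the doubling to other oxons, or to results already compensated by matrix-matched calibration, standard addition or a labelled analogue.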